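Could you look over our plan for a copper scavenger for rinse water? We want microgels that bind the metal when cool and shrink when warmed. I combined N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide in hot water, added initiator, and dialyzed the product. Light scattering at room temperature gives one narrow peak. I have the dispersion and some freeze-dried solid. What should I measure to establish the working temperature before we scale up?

First establish whether the particles contain VCL, because they may have no switching temperature.

It is natural to expect the faster methacrylamide to form a core and VCL to add a shell that collapses near 32 °C. However, when everything starts together, this type of comonomer can exclude VCL. At your loading, the product may be almost pure comonomer and still give a narrow scattering peak. Pyrazoles close to the backbone may make the growing chains too hydrophobic for VCL to join, although that explanation is unproven.

1. Weigh some thoroughly dried solid and a known amount of benzyl benzoate into deuterated chloroform, and record a quantitative proton NMR spectrum.
2. Integrate a pyrazole signal above 6 ppm that avoids the standard's peaks. Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), where I is an integral and H its proton count.
3. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, using sample mass m in grams and comonomer molar mass M. Compare n/(n + v) with your intended 0.15.
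4. Measure hydrodynamic size at 20 and 50 °C. Unchanged size together with missing poly(VCL) signals indicates exclusion. If size and polydispersity both rise, aggregation may be hiding a collapse.
5. If VCL is scarce, remake the particles with a long-spacer pyrazole methacrylate, which should follow the feed at 5–15 mol%. If you must keep your ligand, use less or add it about three minutes after initiating VCL and crosslinker. Some enrichment will remain, so adjust the delay by repeating the NMR.
6. Image any product made by delayed addition, since its shape can change.
7. Once VCL is present, run the full temperature ramp. Confirm collapse through turbidity and fading poly(VCL) signals in heavy water, and check that cooling reverses it.

Take your working temperature from that verified batch.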